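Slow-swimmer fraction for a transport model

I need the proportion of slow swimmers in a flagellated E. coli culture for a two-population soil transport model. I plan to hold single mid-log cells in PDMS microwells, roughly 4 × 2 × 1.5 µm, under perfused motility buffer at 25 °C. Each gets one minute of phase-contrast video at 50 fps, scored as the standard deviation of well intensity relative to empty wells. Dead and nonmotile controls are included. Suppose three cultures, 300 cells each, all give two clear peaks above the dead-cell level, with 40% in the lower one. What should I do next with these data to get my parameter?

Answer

It depends on whether a cell in your lower peak would still be slow once you let it out. Sampling error isn't the difficulty, since 900 cells with agreement across three cultures pin down the peak weights well. Dead cells are also an unlikely explanation, given that both peaks clear that control, and I assume they clear the nonmotile one too. Perfusion should keep oxygen adequate, and there will be little growth in motility buffer.

What worries me is what a swimmer does after arriving in such a small well. A mid-log cell is roughly two to four micrometres long, with flagella longer than the chamber. It reaches a wall in a fraction of a second and then keeps pushing. It may circulate, sit nose-first in a corner, or stick to the PDMS, and longer cells will find turning harder. A vigorous cell that is jammed but wobbling gives a small intensity fluctuation, still above a dead cell's. Identical swimmers could therefore produce two peaks, reproducibly, because every culture meets the same geometry.

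Cells may also move between those states. If each spends 40% of its time stalled, in episodes lasting several minutes, your one-minute videos will look just like a permanent 40% subpopulation. That matters in a transport model, because fixed classes keep separating with distance, whereas switching cells eventually share an average behaviour. Comparing the halves of each video could reveal quick switching, but agreement wouldn't rule out slow switching or lasting jams.

So I wouldn't enter 0.40 or spend more effort fitting the peaks. Track freely swimming cells from three equivalent cultures in a chamber tens of micrometres deep, away from its surfaces, using the same buffer and temperature. Take your fraction from per-cell run speeds, and only if they support two groups. Repeat the recording after an hour to see whether that distribution holds. Slow swimmers may exist, but I'm quite sure these well scores alone can't count them.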